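A wheat chromosome that has lost its end can still carry a scrap of the tip, too small to see by banding. Mappers assume that any marker surviving in such a line lies on the centromere's side of the break. Markers on the scrap are therefore badly misplaced, until other lines expose the contradiction.

Now take hamster cells, used as negative controls for particles aimed at the human receptor EGFR. They can admit a few particles specifically, probably because the targeting antibody recognises the hamster's own receptor. Calling all that uptake nonspecific overstates the background. Each stock was chosen for something it lacks, and each contributes something that its label never mentioned.

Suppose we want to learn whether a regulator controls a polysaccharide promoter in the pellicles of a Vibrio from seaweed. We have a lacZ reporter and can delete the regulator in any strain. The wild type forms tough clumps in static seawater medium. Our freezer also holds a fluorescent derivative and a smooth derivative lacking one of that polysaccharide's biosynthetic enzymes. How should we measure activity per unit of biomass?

The smooth strain is tempting, and again the attraction is something missing. But a stock that solves one problem may also change the quantity being measured. It is our wheat line or hamster cell, and we would be crediting its peculiarities to the regulator.

In static Vibrio fischeri cultures, losing one regulator roughly doubles a polysaccharide promoter's activity when synthesis is blocked, yet does almost nothing otherwise. Feedback or stress might explain this, but neither is proven. For our organism, that is grounds for suspicion, with no promise of size or direction.

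So put the reporter into four strains: wild type, regulator mutant, matrix mutant and double mutant. Grow them together without shaking. Try homogenising whole cultures, and check that replicate aliquots agree. If clumps persist, lyse thoroughly and normalise every strain to total protein. Compare the regulator's effect between backgrounds, and let the matrix-producing pair decide what you say about pellicles.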